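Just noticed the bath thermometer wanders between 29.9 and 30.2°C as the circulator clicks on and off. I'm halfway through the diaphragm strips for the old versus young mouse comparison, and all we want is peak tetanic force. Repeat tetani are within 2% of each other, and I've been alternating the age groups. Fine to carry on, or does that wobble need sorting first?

Yes, carry on. A 0.3°C swing is normal circulator cycling, and peak tetanic force changes very little with temperature around 30°C. Your repeats within 2% show that the preparations are stable, and alternating the ages spreads any small effect across both groups.

Leave the set point and probe position as they are so that the second half matches the first, and report the temperature as 30.0 ± 0.2°C.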